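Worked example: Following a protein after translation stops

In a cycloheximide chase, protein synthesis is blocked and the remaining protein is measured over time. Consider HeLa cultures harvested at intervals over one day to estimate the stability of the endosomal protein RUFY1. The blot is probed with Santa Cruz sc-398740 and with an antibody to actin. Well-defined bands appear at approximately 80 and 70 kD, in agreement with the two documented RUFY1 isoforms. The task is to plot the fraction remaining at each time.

A curve drawn hastily from both bands could make RUFY1 seem far more stable than it is. The 70 kD species that sc-398740 recognizes in HeLa is not removed by RUFY1 knockdown, so its agreement with the short isoform's size is misleading. If it were stable and supplied half the starting signal, the curve would level off at 50% even after all the RUFY1 had gone.

Restrict the measurement to the 80 kD band. Run the gel until the pair separates, and keep the lower band out of the measurement and background boxes alike. On a dark-background image, compute area × (band mean − background mean). Divide by the corresponding actin signal, then by the mean time-zero ratio on that blot. Present the curve as the decay of long-isoform RUFY1, since total RUFY1 has not been measured.

This antibody's behavior is documented in only one study, so include a knockdown of all isoforms and confirm that the boxed signal falls steeply. A different antibody may detect real short isoform at 70 kD and needs its own test.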